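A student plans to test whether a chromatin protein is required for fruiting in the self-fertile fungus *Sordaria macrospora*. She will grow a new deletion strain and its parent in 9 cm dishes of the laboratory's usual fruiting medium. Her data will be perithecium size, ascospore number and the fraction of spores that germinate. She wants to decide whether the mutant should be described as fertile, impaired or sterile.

**1. Would poor fruiting on routine plates, beside a healthy parent, justify calling the mutant sterile?**

No. A mutant can depend on plate conditions that matter little to its parent. In *Aspergillus nidulans*, selfed hmbB deletions make only barren or small, spore-poor fruiting bodies on taped or ordinary unsealed plates, where wild type fruits well. On deep, unsealed agar, a few at the colony perimeter reach normal size, about twice the diameter, although spore viability stays low. This effect is not established in *Sordaria*, so it is something for her to check.

**2. How should she set up and score the experiment?**

She should prepare three kinds of plate, each in triplicate for both strains: ordinary taped, ordinary unsealed, and deep unsealed with 40–45 mL per dish. Unsealed plates keep their lids on. She should hold her usual *Sordaria* medium, temperature and lighting constant, and leave free colony edges as far as growth allows.

She should then score size, spore count and viability at both perimeter and centre, at an early and a late harvest. Two and four weeks suit *A. nidulans*, and she should adjust these to her parent's maturation time. Any normal-sized bodies are scored apart from miniature ones. For viability, she should plate counted spores on her usual germination medium, using thousands if few germinate. Her records should include agar volume, closure, age and sampling position.

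**3. What can she conclude, and what should she do next?**

The comparison identifies a working setup without explaining it. A benefit from depth would not distinguish oxygen restriction from extra water and nutrients. If the parent fails, she should troubleshoot the culture. If only the mutant fails everywhere, she should report a defect under the conditions tested. If taping does as well as the alternatives, she can use it, and if either unsealed setup consistently does best, she should adopt that one.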